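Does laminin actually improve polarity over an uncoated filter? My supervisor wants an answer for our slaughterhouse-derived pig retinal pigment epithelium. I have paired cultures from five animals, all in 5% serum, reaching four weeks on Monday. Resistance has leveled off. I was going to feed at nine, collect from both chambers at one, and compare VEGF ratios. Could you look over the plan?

Make bestrophin-1 staining the deciding measurement and keep VEGF as context. By one o'clock, a polarized laminin culture may show no basal preference, or an apical one, so uncoated filters could falsely appear superior. Fix both sets, stain cross-sections, and measure total fluorescence over signal area for each face. Basolateral divided by apical gives your index, which should exceed one. Compare the two means across your animals. Laminin's advantage is not established, so if the difference is within animal-to-animal variation, tell your supervisor it is a draw.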